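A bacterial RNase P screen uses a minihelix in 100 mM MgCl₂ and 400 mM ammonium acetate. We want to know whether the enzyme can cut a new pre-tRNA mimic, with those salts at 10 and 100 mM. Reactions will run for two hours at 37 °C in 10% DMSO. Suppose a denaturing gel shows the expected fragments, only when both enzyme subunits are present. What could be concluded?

Model answer: A concentrated additive is being carried into new conditions, where sheer abundance may make it inhibitory. Similarly, salt levels that suit some plant cell wall antibodies dim the labelling by others, probably by weakening attachment. Here DMSO may well slow cleavage, since RNase P's tolerance can drop from 30% with a minihelix in high magnesium and salt to about 2% in the more native assay. Rate measurements could therefore call for less DMSO, or for PEG 200.

However, slowing misleads only when the conclusion rests on a rate or on missing product. This question is whether cutting occurs, and the fragments are present. We can conclude that the holoenzyme cleaves the mimic, with no further solvent controls.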